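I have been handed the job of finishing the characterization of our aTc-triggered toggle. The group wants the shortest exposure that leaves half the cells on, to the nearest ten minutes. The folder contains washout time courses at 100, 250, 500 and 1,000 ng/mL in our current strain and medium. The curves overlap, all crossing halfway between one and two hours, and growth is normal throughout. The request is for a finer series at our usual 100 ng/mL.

I will sample every ten minutes from 60 to 120 minutes at 100 ng/mL, as requested, since time resolution is what the existing data lack.

I would hesitate if that dose had been chosen only because it works under continuous induction. Such a dose can be too weak for short pulses, and the apparent minimum can then be several times too long. Here, though, the washout curves already coincide over a tenfold concentration range, in the same strain and medium. Switching speed has plateaued with dose, so I have no reason to repeat the concentration series.

I will wash each sample twice, let it double several times without aTc, and count the cells above a threshold drawn from an untreated culture. A construct without the feedback repressor will go through the same handling and should finish off. My answer will be the earliest time at which at least half the cells stay on. I will write it down with the concentration, the actual fraction and the time elapsed since washout.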